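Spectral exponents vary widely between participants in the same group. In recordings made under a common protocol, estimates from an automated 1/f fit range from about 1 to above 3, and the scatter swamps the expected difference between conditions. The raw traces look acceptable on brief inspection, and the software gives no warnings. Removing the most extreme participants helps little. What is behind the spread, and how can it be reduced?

The likeliest cause is a straight-line fit applied to spectra that aren't straight over the chosen range, which software rarely warns about. Plot the fits over log-log spectra for five low, five middle and five high exponents, and look for these patterns:

1. A bend or broad peak is biasing the slope. Knees and alpha peaks differ between people. Model the peaks with specparam, keep the range boundaries clear of them, and fit a common straight section or add a knee.

2. Muscle activity or amplifier noise is flattening the high end. Low exponents will come with a raised or level tail. Remove contaminated channels and segments, or lower the upper limit to about 30 Hz.

3. Drift, movement or drowsiness is steepening the low end. High exponents will come with excess slow power. Match vigilance state, reject artifacts and start at 2 to 3 Hz.

4. The spectra are too noisy. Estimates from odd and even epochs will disagree. Average at least one to two clean minutes using 2 to 4 s Welch windows.

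Refit everyone with identical settings, starting with 3 to 30 Hz and staying inside the filter passband. If good, repeatable fits still vary, treat the spread as real, keep those participants, and test conditions within participants where the design allows, adjusting for age in group comparisons.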